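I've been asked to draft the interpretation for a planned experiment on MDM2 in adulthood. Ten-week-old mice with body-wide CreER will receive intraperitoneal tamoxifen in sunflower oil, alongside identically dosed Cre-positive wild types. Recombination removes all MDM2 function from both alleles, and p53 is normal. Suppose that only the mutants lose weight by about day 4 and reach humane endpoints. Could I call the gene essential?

The illness would coincide with a taxing procedure, in animals predisposed to respond strongly. That combination can exaggerate lethality without touching the controls. It happens with E3-dead MDM2, where abdominal dosing probably stresses a gut loaded with p53, yet subcutaneous dosing can be tolerated.

To mislead me, though, it needs a genotype that could survive gentler induction. The E3-dead protein is still there to bind and restrain p53. Our mice will have no functional MDM2 at all, and complete loss is lethal with subcutaneous dosing too. Changing the route would uncover no hidden survival.

So the ordinary reading holds. I'll keep the intraperitoneal schedule, with the usual confirmation of deletion and daily weighing, and if the result comes out as supposed, I'll write that adult mice require Mdm2.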